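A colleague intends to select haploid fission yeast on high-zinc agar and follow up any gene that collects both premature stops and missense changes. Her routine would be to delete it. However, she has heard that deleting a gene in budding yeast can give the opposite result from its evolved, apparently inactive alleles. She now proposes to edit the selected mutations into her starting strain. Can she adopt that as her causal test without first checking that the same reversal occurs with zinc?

Yes. Placing an exact mutation in the starting strain and testing it under the selecting condition asks directly whether that mutation is enough. The logic holds whether or not the deletion misbehaves.

The effect she remembers concerns PMR1 in haploid S288c. Evolved start-loss and missense alleles protect cells on high-NaCl plates, yet the deletion leaves them worse off than wild type. Her zinc gene may show no such split, and finding out early could save work, so her first edit should be one premature stop at the native locus, with a deletion made alongside it. If the edit leaves a marker, the wild-type control needs an identical insertion.

She should spot tenfold serial dilutions of those two strains, the starting strain and the evolved clone on ordinary agar and on her actual zinc agar. Another metal or a zinc-responsive reporter will not do. With PMR1, both kinds of mutant tolerate lithium and turn up a sodium exporter reporter, despite their opposite growth on NaCl.

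If the stop mutant and the deletion both grow like the evolved clone, she can use the deletion for later work. If they do not, she should extend the edits to several alleles, including a missense change, and keep the deletion as a comparator. Each edit that reproduces its clone's tolerance is sufficient.

For an edit that falls short, a backcross of the evolved clone to an unevolved strain is one reasonable next move. Tetrads that mostly segregate 2:2 indicate one locus. She can then sequence separate pools of at least 18 tolerant and 18 sensitive spore clones, each clone contributing equal cell amounts. A single responsible variant and closely linked changes should approach 100% of reads in the tolerant pool and 0% in the other, while unlinked bystanders hover around 50%.

She should go ahead, beginning with the one stop allele before ordering a whole panel.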